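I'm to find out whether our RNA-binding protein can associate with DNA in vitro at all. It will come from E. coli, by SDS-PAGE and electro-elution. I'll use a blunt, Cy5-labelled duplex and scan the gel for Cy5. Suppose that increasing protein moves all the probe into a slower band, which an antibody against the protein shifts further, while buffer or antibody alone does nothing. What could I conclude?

The material comes from cells, and anything purified along with it could dampen the assay. With these proteins, bacterial RNA can survive gel purification and hide DNA binding, probably by taking up the binding surface. Mine may well carry some.

To mislead me, though, that effect needs me to be interpreting a missing shift or estimating binding strength. I would have a complete shift and a yes-or-no question, and masking only subtracts binding. Stray bacterial DNA has no Cy5, so it couldn't supply the band, and the antibody places my protein in the complex.

I'll run the assay as planned and, given that result, report that the protein can associate with DNA in vitro.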